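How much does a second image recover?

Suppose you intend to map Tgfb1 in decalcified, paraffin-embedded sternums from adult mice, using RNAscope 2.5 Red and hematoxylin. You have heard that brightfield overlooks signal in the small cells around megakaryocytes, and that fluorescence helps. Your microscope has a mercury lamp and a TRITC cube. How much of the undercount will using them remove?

Expect to recover enough to change the conclusion. In this preparation, a transcript that looks largely megakaryocytic by transmitted light gives signal in most marrow cells through the TRITC filter. That does not translate into a fixed recovery percentage, or guarantee that every expressing cell is found. Part of the gain could also be autofluorescence or stray deposit, so the amount you can credit is whatever exceeds your negative control.

To obtain that figure, take a brightfield picture for cell identity and a fluorescence picture of the same area, exposed long enough to show faint dots. Photograph a matched dapB sternum section without changing any setting. Be wary of hazy signal or anything also visible in green, as bone and red cells glow on their own.

One sensible way to count is to overlay the pictures and use a cutoff passed by under 1% of dapB cells. Cells that pass despite looking blank in brightfield are your recovery. Those that fail are "not detected," provided a positive-control probe confirms RNA preservation.

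Report the controlled fluorescence percentage as your result, with signal strength given separately.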